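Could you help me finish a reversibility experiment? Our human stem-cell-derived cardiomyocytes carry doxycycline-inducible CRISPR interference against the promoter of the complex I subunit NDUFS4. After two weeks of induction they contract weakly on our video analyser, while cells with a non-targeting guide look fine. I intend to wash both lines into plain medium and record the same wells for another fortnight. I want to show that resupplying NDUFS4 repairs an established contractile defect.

Make your main comparison between wells that all stay on doxycycline. The drug inhibits mitochondrial translation, and cells short of complex I may suffer at a concentration your control line tolerates. Washout lifts that stress along with the repression, so even recovery confined to the knockdown line would have two explanations.

1. Build an NDUFS4 cDNA that escapes silencing. With an shRNA you would recode it. Here, use an unrelated, doxycycline-independent promoter and confirm that the construct lacks the guide's target site.
2. Choose a vector that transduces your cardiomyocytes, and pilot several doses against uninduced cells. Aim for near-normal protein in most cells, since overexpression can cause damage that hides a rescue.
3. Wait until the defect appears. Then randomize wells, balanced for contraction, to the restoring vector or empty vector, leaving the doxycycline concentration unchanged. Repeat across independent differentiations.
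4. Run your washout alongside, together with uninduced cells and doxycycline-treated non-targeting cells. Give some healthy wells the vector to reveal toxicity.
5. Record contraction throughout. Harvest sister wells at baseline, during early recovery and at the end for NDUFS4 protein, complex I activity and cell counts.

If the restoring vector outperforms empty vector with the drug still present, you have support for repair by NDUFS4. If only washout helps, particularly before the protein reappears, doxycycline probably contributes to the weakness. Should the vector fail, look for poor delivery, excess expression and earlier cell loss before calling the defect permanent.

The evidence for selective drug sensitivity comes from limited mouse work, and other groups' findings are mixed, so it may not apply to your cultures. You can find out by exposing NDUFS4 knockout cardiomyocytes and their parental line to your usual concentration or to vehicle, and asking whether the drug hurts the knockout more.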